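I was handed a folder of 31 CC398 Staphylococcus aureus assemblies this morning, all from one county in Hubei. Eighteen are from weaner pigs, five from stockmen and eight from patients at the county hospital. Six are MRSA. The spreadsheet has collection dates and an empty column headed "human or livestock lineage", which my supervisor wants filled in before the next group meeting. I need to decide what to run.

Most people would pull out the three canonical SNPs and paste in the answers. But "human" would only tell me that an isolate is outside the classic livestock clade. China's own animal-adapted lineage gets that label too, so I could end up implying recent spillover into pigs from a lineage that has been in animals for decades. Cutting a tree in two would repeat the mistake.

My first job is therefore downloading Chinese animal genomes, susceptible ones included, plus regional human and international references. I'll mask recombination, build the core-genome tree and add host, SCCmec, resistance genes, scn, chp and sak.

The column needs four possible entries. "Classic livestock" covers the clade with livestock SNPs and usually tet(M). "Regional livestock" requires supported clustering with animal isolates despite human SNPs, and no complete immune evasion cluster. I'll treat tet(L) as support, never proof. "Human-associated" covers human clusters, generally with immune evasion genes retained. Everything else is "unresolved".

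If a patient's isolate lands among the pigs, I'll record its ancestry without assuming animal contact.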